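## Propofol does not block every photolabel

In purified, detergent-solubilized HCN1 channels, the propofol analog AziPm labels the pore helix S6 with no clear reduction by a 100-fold or greater excess of propofol. Yet independent structural and mutational evidence places a probable propofol site beside that adduct. Keeping only sites that the parent drug protects from labeling would discard this lead.

The probe may bind more tightly than propofol, or both may fit in the pocket together, but neither explanation is established. Alternatively, the probe may simply stick nearby without reporting propofol binding at all.

## Keep unprotected adducts on the list

Use protection to rank sites, and keep those that fail it. The following approach is workable, though not shown to pick better targets than a strict filter.

1. List every reproducible adduct, and mark regions with poor peptide coverage as untested.
2. Titrate the probe, using 3, 10, 30 and 100 μM for AziPm. Compare how each peptide's labeled fraction changes with concentration, rather than absolute efficiencies. Poorly ionizing peptides such as S6 may give no usable curve.
3. Test protection with 10 μM probe and 1 mM parent against matched vehicle.
4. First pursue sites that label at low concentrations, plateau and are protected. Lower the priority of even a protected site if deleting its domain preserves the drug response.
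5. Report unprotected sites as unresolved candidates. Advance them to mutagenesis when independent structural or functional evidence supports a nearby pocket, which may lie one to two helical turns from the adduct.

## Retest with less probe

If labeling remains measurable at 3 μM probe, run replicates there with 1 mM parent or matched vehicle. Adding more parent could lower labeling nonspecifically. Monitor a known protected peptide, and fix the assay if it is not protected. If the candidate's labeling falls beyond replicate scatter, raise its priority. If labeling persists, as it does on S6, keep the site and follow step 5. Persistent labeling cannot distinguish tighter probe binding, shared occupancy and probe-specific sticking.

## When to require protection

This lesson rests on one site with one probe and drug pair in detergent. Protection does work elsewhere in HCN1, including the voltage sensor. How often unprotected sites are real, and whether the same thing happens in membranes or other proteins, is not established.

Require protection if the adduct will be your readout in a displacement assay, or if you already have enough protected candidates and can accept missing a real site. Otherwise, keep unprotected adducts and let independent evidence decide which ones to pursue.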